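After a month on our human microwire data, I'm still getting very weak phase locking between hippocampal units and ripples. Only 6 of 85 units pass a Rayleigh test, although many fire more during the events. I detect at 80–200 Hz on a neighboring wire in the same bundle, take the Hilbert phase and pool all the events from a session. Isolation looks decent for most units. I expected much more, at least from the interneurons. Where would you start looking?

I'd start with the events and their phase estimates. Human ripples often lie around 80 to 100 Hz, so your filter may clip them while admitting faster noise and multiunit activity. Broadband bursts and epileptic spikes also raise firing without providing a meaningful phase. Brief gamma bursts below 80 Hz can leak through the filter too, and may dilute the pooled locking. Measure each event's spectrum on the unfiltered signal, searching down to about 40 Hz after handling line noise, and analyze those peaking below 80 Hz separately. Keep events with at least three visible cycles and a distinct spectral peak, filter the raw trace about 20 Hz either side of that peak, and use only spikes in the central cycles.

Next, count spikes per unit within ripples, which is the quickest check. With a true resultant length of 0.2, you need roughly 125 spikes for 80% power. Six of 85 is close to the four expected by chance at 0.05, but many units may be untestable. Plot pairwise phase consistency against spike count, separating putative interneurons. Positive values with few spikes suggest low power, while values near zero with hundreds suggest poor phase estimates or weak locking.

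Then try the other wire with the clearest ripples, and check the reference, since one within the bundle can cancel them. Avoid the unit's own wire, where spike leakage creates false locking.

If well-sampled units still don't lock, the wires may be outside the CA1 pyramidal layer. Report the rate modulation, which stands as a result by itself.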